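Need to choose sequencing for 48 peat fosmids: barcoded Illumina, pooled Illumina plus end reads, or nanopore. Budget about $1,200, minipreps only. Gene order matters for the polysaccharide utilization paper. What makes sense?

I'd use barcoded nanopore. Long reads span repeats and paralogous genes, so most clones should assemble as complete circles with unambiguous gene order.

1. Induce copy number if your vector allows it, miniprep about 5 mL without vortexing, and quantify by Qubit.
2. Use rapid barcoding with equal inputs, typically 50 to 200 ng per clone depending on the protocol, on one MinION flow cell. Aim for 100x, only about 250 Mb in total, plus an allowance for host DNA and uneven barcodes.
3. Basecall in super-accuracy mode, remove E. coli chromosomal reads, and assemble each barcode with Flye. Polish with Medaka, then count the backbones before trimming the vector, since a fosmid can carry two unrelated inserts separated by two vector copies. If you see two, confirm with reads spanning each backbone and a digest, and annotate the inserts separately.
4. Check apparent frameshifts in key genes by Sanger, since homopolymer errors can mimic pseudogenes.

Get quotes first. Buying both a flow cell and a 96-barcode kit will probably exceed $1,200, so try a core facility or a shared kit. Whole-plasmid services are another option, but ask for their large-construct price and required concentration, and send a few trial preps.

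Barcoded Illumina is the fallback if yields are too low and libraries cost under about $20 each, though some inserts will need gaps closed by PCR before you can call their contigs linked. I'd skip pooled Illumina, because overlapping clones can merge and end reads won't place internal contigs.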